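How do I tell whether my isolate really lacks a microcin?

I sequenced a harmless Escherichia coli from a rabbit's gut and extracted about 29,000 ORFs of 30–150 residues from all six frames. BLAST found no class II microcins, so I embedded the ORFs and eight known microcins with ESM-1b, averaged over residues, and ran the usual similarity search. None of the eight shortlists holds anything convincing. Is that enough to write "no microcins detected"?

Rerank by Manhattan distance on the unscaled vectors before you write that. For each query q and ORF x, compute d = Σ|qᵢ − xᵢ| and sort ascending. Euclidean distance also works, but unit-normalizing first makes it reproduce the cosine ranking.

The usual search uses cosine, which can bury a divergent microcin among a genome's unrelated ORFs for all eight queries at once. One untested explanation is that it discards informative vector length.

Evidence is limited and results vary between labs, so check your pipeline. Known microcins should retrieve one another in the top five, excluding self-matches, against a whole genome. A few hundred decoys can hide the failure.

Next, plot each query's 50 smallest distances and favor ORFs that rank in the top two for several queries, ahead of a gap. False positives are common, so look for a 15–18-residue double-glycine-type leader and roughly 12–26% glycine. Search separately for the peptidase-containing ABC exporter, which would suggest an overlooked microcin. Write "not detected" only if the control passes and no candidate survives.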